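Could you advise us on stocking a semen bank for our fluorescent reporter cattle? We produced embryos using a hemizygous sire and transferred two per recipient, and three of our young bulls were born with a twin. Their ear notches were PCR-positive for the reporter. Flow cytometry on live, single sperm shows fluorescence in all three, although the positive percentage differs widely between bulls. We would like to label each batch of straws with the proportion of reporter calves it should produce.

The usual approach is to accept the ear-notch genotype and copy the fluorescent percentage onto the label, but neither measurement establishes what a twin bull will transmit. Cattle twins usually share fetal circulation, so an ear notch can contain a sibling's blood cells. Sperm fluorescence measures protein, which a carrier's spermatids share regardless of which ones hold the gene.

In marmosets, which also exchange blood before birth, a non-carrier can show fluorescence in around a third of carefully gated sperm while his sperm DNA tests negative. That evidence is slight, its mechanism is unproven, and it may not extend to cattle. Comparing your flow results with the following DNA tests will let you check your own bulls.

1. Hold the straws from any bull whose twin was transgenic or never tested.
2. Establish fibroblasts from his skin. Freeze, thaw and reculture them for at least five days to deplete blood-derived cells, then amplify the reporter and a bovine control gene.
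3. Validate this marmoset procedure in cattle using heifers born with bull twins. Their treated cultures should be negative for the male gene SRY.
4. Test sperm DNA from every bull by PCR, including known carrier and non-carrier controls. If a band is faint or the tissues disagree, purify the sperm to remove immune cells and repeat.
5. Bank semen as transgenic when both sperm and fibroblasts are positive. If both are negative, expect no reporter calves, whatever the cytometer showed.
6. Determine the number, n, of inherited, unlinked, hemizygous insertions and label the straws with 1 − 0.5^n. One insertion gives 50% and two give 75%. Any mosaic founder you bank later will need test matings.
7. Verify the labels by genotyping calves through the same culture procedure, and examine reporter expression separately in the tissue your users need.

Bulls that never shared a fetal circulation do not need the depletion step.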